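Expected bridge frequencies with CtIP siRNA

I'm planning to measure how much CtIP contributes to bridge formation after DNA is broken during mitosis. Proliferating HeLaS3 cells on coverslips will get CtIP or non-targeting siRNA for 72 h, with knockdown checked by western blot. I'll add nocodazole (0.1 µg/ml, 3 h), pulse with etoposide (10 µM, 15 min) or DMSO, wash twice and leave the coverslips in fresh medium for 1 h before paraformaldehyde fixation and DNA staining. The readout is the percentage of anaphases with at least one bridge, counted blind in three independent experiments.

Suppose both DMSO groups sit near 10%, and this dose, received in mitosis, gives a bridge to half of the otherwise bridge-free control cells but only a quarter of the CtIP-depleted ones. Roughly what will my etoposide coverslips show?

The calculation depends on whether the anaphases scored at fixation were in mitosis during the pulse. Three hours of nocodazole should hold roughly 10 to 15% of a proliferating HeLa population in prometaphase. After washout, these cells rebuild spindles and typically enter anaphase over about 45 to 90 minutes, so fixation at one hour samples that wave.

Since there is no shake-off, cells exposed in G2 could in principle dilute the result. They would have to enter mitosis and reach anaphase within about 75 minutes of etoposide addition, however, while the damage checkpoint is delaying entry. CtIP depletion mainly weakens maintenance of that checkpoint, leaving its initial ATM-dependent activation largely intact. Even if a tenth of the scored anaphases were such latecomers with only background bridging, the control value would fall by less than five percentage points.

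Rounded mitotic cells can also be lost during washing, and CtIP depletion may reduce the number entering mitosis. Both chiefly reduce the number of anaphases available. They would change the percentage only if they selected strongly for or against cells destined to form bridges, which is unlikely for washes done well before anaphase. Gentle handling should preserve enough cells.

The etoposide coverslips should therefore show bridges in about 55% of control anaphases (10% plus half of the remaining 90%) and about 33% of CtIP-depleted anaphases (10% plus a quarter of 90%). The increases over DMSO are roughly 45 and 23 percentage points, corresponding to a halving of induced bridge formation.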